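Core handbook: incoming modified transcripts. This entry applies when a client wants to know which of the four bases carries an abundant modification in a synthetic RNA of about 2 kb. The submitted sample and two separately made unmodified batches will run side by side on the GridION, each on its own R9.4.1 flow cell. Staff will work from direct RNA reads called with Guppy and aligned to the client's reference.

1. Compute mismatches / (matches + mismatches) per position. Pooling by base misleads, since biotinylated cytidine, like pseudouridine, mainly raises U errors.
2. Normalize to the unmodified batches, because baselines vary. Subtraction is a sensible starting formula.
3. Rank positions. The base enriched in the highest 100 over the lowest 100 is your candidate, though 2′-O-methylation can fool this.
4. Check each new transcript, as the evidence covers one heavily modified template. If a biotinylated cytidine standard misses C, or control against control gives similar enrichment, order mass spectrometry. Otherwise, report the candidate.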